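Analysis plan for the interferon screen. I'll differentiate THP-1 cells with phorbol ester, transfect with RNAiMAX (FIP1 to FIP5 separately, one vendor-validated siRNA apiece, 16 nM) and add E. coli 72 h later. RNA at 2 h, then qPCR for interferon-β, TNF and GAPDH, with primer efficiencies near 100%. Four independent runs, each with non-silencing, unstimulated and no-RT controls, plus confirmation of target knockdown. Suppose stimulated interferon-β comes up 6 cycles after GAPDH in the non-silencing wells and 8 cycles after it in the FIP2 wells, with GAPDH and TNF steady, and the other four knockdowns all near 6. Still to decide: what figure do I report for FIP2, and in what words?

The qPCR responds to any amplifiable interferon-β template, and because the gene lacks introns, genomic DNA can mimic its transcript. Transfected RNA can also induce some interferon without bacteria. The no-RT and unstimulated controls cover these backgrounds: signals five or more cycles later than the stimulated samples would contribute only about 3% or less. Steady GAPDH and TNF also argue against substantial cell loss or failed stimulation.

The FIP2 siRNA might lower the related FIP5 as well. If FIP5 loss explained the result, however, its own confirmed knockdown should delay interferon-β similarly. It stays near 6 cycles. Incidental silencing would have to exceed the deliberate knockdown, or matter only in combination, so this is an unlikely explanation.

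An unrelated off-target effect remains possible with one sequence, since vendor validation generally establishes only target knockdown. Nothing here specifically suggests one, but it is a reason to name the treatment in the result and to follow up the hit with a second siRNA or rescue.

The ΔΔCt is 8 − 6 = 2, which at near-perfect efficiency gives relative expression of 0.25. Suitable wording is: “FIP2 siRNA reduced interferon-β mRNA to about 25% of the non-silencing control level, a 75% reduction, 2 hours after E. coli stimulation, normalised to GAPDH. TNF mRNA was unchanged, and siRNAs against the other four FIPs had little effect on interferon-β.” The interval should be calculated from the four runs' ΔΔCt values and then converted to relative expression.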